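Picture two calcium ions at the same depth in a simulated membrane. One grips a lipid oxygen, while the other is wrapped entirely in water. A depth profile counts them alike, so models with very different binding can look nearly identical until you count direct contacts.

Now picture a cultured epithelial sheet with a few stray cells lying on top. Add a reporter from above, and the strays may be the only cells to light up. A flattened image places them in the sheet. In both cases, being next to something passes for being part of it.

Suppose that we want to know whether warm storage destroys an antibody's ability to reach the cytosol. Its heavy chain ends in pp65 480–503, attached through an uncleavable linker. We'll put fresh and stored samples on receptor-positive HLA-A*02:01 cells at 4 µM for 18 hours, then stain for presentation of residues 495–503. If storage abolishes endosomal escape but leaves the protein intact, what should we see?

Ask whether our measurement separates a molecule that got in from one that only got close. If it doesn't, the bystanders will inflate the count. Our hydrated ions, our stray cells, are fusion molecules outside the plasma membrane. And here is something you have to know about this system: an epitope with a finished C-terminus can load surface MHC-I even with an antibody on its other end. So expect substantial staining from both samples. We could approve a ruined batch.

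A side view rescues the epithelial experiment, but it can't sort our surface complexes, since both routes finish in the same place. We must rebuild the fusion, continuing the native sequence to about residue 516. One extra residue is enough to stop outside loading, but you need at least seven for presentation after uptake, and 13–16 are best. Keep the upstream flank. Check that the fresh fusion stains after 18 hours at 37 °C and fails to after 3 hours at 4 °C, and then put that version into storage.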